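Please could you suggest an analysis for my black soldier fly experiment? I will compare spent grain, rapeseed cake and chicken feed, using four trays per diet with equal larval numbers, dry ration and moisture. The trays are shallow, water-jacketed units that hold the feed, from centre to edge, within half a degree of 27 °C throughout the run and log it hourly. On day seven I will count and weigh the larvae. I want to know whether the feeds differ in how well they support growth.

You can use a standard comparison of the feeds. Extra care is needed when larvae are reared in bulk boxes with only the room air controlled. There, diets can differ at the core by more than 20 °C partway through the week and look alike at the end, so growth has to be reported as the joint effect of a feed and the conditions it produces. Your jackets hold the feed itself at one temperature, throughout each tray and throughout the run. Whatever heat the diets might generate, it will not give them different temperature histories.

I would proceed as follows.

1. Draw all larvae from one well-mixed batch and weigh a sample to obtain the starting mean. Assign diets to the twelve trays at random.

2. Harvest every tray at the same age, and clean and blot the larvae in the same way before weighing.

3. For each tray, divide total larval weight by the number of survivors. Subtract the starting mean to obtain gain per larva. Calculate survival as the final count divided by the initial count.

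4. Treat the tray as the experimental unit, giving four observations per diet. Larvae sharing a tray are not independent replicates.

5. Plot all twelve gains. Provided that the scatter is broadly similar among diets, run a one-way analysis of variance, followed by Tukey comparisons with 95% confidence intervals.

6. Show survival and total harvest weight beside the gains, so readers can see whether large larvae came with heavy losses.

In your methods, give the feed depth and the controlled temperature, and mention the logs that the units already produce. Your conclusions will apply to these feeds at 27 °C. You need no additional cooling treatment or temperature adjustment. If a growth gap clearly exceeds the variation among trays, attribute it to the feeds and report the ranking.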